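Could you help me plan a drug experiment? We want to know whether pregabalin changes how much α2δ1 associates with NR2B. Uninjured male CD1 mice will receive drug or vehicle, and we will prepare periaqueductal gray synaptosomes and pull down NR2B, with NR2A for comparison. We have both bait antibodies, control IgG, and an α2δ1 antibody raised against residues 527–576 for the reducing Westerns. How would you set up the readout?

Order the α2 N-terminal antibody, Sigma C5105 against residues 1–15, and make it the readout for every pull-down. In this tissue, your 527–576 antibody picks up α2δ1 that accompanies NR2A but sees little of what accompanies NR2B. You could start from a nearly blank baseline, overlook a real decrease, and conclude that pregabalin had no NR2B complex to act on. Strong input and NR2A bands would give you no warning.

1. Start with equal amounts of synaptosomal protein, and process drug and vehicle samples together, each with an IgG control.
2. Elute in reducing 2× Laemmli buffer for 10 minutes at 100 °C, run 12% gels, and transfer to 0.2 µm PVDF.
3. Measure the C5105 band near 150 kDa at an unsaturated exposure, and measure the recovered bait too.
4. To confirm the protein's identity, probe for the much smaller δ1 chain with HPA008621.

For each sample, subtract the IgG background from the N-terminal signal and divide by the recovered bait. Compare that ratio between pregabalin and vehicle.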